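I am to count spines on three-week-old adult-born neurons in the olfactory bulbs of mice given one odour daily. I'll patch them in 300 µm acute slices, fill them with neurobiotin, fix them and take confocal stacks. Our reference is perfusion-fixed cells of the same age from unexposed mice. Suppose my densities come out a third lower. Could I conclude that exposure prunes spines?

Only one side of this comparison is handled while alive. Cells react quickly to disturbance, so a preparation can change the property it was meant to reveal. Serum starvation does this in culture: intended to lower background, it can silence a receptor's self-stimulation, probably by depleting the cells' own growth factor.

My disturbance is cutting and filling, and it coincides exactly with odour exposure. Which way would it push? Slicing adds spines in hippocampal CA1, but young adult-born dentate granule cells can show about 45% lower density after filling than after perfusion, however bright they are, possibly because new spines retract. For the bulb that is only a suspicion, but it could account for all my "pruning".

So I couldn't conclude that yet. I'll fill unexposed controls too, matching dendritic layer, time since slicing, filling duration and fixation. I'll report the exposed-to-control ratio, since the dentate deficit is roughly proportional across groups, and perfuse some exposed mice with labelled cells to see whether the ratio agrees between preparations.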